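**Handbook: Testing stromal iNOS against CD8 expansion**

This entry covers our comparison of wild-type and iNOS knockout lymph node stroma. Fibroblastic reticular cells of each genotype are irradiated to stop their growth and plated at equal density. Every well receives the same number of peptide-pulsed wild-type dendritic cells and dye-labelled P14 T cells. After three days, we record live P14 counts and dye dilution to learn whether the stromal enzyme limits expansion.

The T cells arrive by pipette, so their starting number is fixed. Irradiated iNOS-deficient mice can fail to trap lymphocytes in inflamed nodes, which distorts counts in marrow chimeras. A well has no recruitment step, so the standard analysis applies.

1. Gate on live P14 cells, to exclude stroma and dendritic cells.
2. Compare log counts between stromal genotypes directly, because inputs were equal.
3. Examine dye dilution, because counts reflect survival as well as division.
4. Report the effect as a culture result, because coculture may exaggerate suppression.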